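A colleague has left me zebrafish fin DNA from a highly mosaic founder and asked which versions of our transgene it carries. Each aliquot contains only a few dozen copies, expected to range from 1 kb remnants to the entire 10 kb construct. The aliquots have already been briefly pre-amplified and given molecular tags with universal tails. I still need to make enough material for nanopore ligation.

I could talk myself into fractionating by compounding guessed efficiencies, but that exaggerates the advantage of small remnants when PCR is periodically purified and restarted. Long copies should persist through four rounds of ten cycles.

I will use LongAmp and universal primers, allowing ten minutes at 65°C for extension. Between rounds, I will clean with 1.0× beads and put 10 µl of the 30 µl eluate into fresh reagents. Fish DNA needs a pilot, so one aliquot goes first. I will fractionate only if it lacks long products that limiting dilution detects.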